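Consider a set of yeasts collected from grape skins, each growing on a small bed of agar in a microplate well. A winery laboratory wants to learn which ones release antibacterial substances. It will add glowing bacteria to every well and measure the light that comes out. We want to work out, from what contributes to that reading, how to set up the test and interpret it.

Add the bacteria in broth, read at 24 and 48 hours, and count only wells that fall to background. To see why, write the reading as L = B + cfS. Here B is background, S is the uninhibited signal, f is the fraction of bacteria escaping the antibiotic, and c represents the yeast's other effects, including competition.

Because c varies unpredictably, a moderate fall in L says little about f. We must therefore require that cfS become undetectable, which gives the rule L ≤ blank mean + 4 × blank SD, using wells without reporter as blanks.

That rule needs f to approach zero over a true producer. In an agar overlay, a poorly diffusing compound can leave a living rim at the wall. If f = 0.01, c = 1 and S = 10,000B, then L = 101B, and the producer is missed. Broth lets compound and cells mix, removing that refuge.

Its use with yeasts is an extrapolation, so check known producers and nonproducers. Confirm hits independently, since strong acidification also extinguishes light.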